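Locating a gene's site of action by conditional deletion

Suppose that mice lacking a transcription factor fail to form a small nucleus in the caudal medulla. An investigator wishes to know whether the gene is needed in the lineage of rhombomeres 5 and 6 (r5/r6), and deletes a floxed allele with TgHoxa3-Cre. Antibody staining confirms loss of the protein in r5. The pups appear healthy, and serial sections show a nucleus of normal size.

Concluding that the gene is dispensable in r5/r6 would clear territory in which it was never deleted. TgHoxa3-Cre acts in r5 and rostral r6 but spares caudal r6. An entire population born there can keep the gene and develop normally, however complete the deletion in r5.

The appropriate test uses MafB-Cre, whose domain includes all of r6. First cross both drivers and Egr2-Cre (r3 and r5) separately to one reporter. At the stage when the neurons are specified, take the caudal edge of the Egr2-Cre r5 stripe as the r5/r6 border and map the other domains against it. Next, delete the gene with each driver and count the neurons against littermate controls.

Loss with all three drivers points to r5, and loss with only TgHoxa3-Cre and MafB-Cre points to rostral r6. Loss with MafB-Cre alone suggests caudal r6. This last inference is indirect, so check that Cre is not expressed later in the neurons themselves. An intact nucleus argues against an r5/r6 requirement only when deletion throughout both segments has been verified.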